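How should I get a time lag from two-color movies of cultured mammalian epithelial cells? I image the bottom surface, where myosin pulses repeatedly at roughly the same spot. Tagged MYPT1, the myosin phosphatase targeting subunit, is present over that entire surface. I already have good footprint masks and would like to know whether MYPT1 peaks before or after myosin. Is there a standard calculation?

Use cross-correlation, but choose the pixels carefully first. Your footprint masks detect protein arriving at the bottom surface. They cannot detect protein rearranging within it, because brightening and dimming cancel. That hides phosphatase pulses in Drosophila follicle cells, and you can test whether your cells share the behavior.

1. Align each cell by its centroid and make a time-averaged myosin image.
2. Ignoring MYPT1, put a small square within the half-maximum boundary of the strongest interior patch. Leave it there for all frames.
3. Measure both colors in the square and the footprint, correct bleaching, and scale each trace by its mean.
4. At each scale, locate the peak of corr[myosin(t), MYPT1(t + τ)]. A positive lag means MYPT1 comes later.

An oscillating square within a constant footprint points to redistribution, while oscillation in both points to recruitment from above.

No best square size is established. Try several in a few cells, take the smallest with a stable lag, and use that rule throughout. Also run an inert fluorescent protein through the analysis to expose contraction or focus effects.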